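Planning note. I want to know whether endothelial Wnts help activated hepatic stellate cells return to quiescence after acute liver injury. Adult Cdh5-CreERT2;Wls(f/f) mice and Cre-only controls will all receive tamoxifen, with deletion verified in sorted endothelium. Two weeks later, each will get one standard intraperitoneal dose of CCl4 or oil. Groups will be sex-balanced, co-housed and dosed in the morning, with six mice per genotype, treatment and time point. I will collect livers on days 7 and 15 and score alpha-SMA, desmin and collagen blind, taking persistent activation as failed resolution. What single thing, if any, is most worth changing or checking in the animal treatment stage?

Activation remaining on days 7 and 15 measures resolution only if both genotypes start from comparable injury. Sex, cage, dosing time and Cre exposure are already balanced. Tamoxifen can affect the liver, but it is given to every mouse and will have largely cleared after two weeks, so it is unlikely to produce a genotype difference.

Those two weeks matter more for the deletion itself. Wnts from central vein and nearby sinusoidal endothelium maintain beta-catenin signalling in pericentral hepatocytes, and with it the expression of CYP2E1. This is the main enzyme that converts CCl4 into its damaging radical. CYP2E1 protein turns over in hours to a day or two, so fourteen days allows many half-lives for it to fall before the toxin arrives. The extent depends on recombination around the central veins, but efficient deletion could remove much of the liver's capacity to activate the dose.

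After a single dose, necrosis peaks at about one to two days and stellate activation at around three. By day 7 much of the damage has been cleared, so neither planned harvest shows the starting point. A mutant with little alpha-SMA could have resolved normally or barely been injured, and a real resolution defect could be masked by a smaller initial response. Oil controls cannot separate these possibilities, and verifying deletion says nothing about the damage delivered.

The main risk is therefore that the same CCl4 dose injures the mutants substantially less. Before the main experiment, check injury equivalence in a small cohort of both genotypes at about 48 hours, using centrilobular necrotic area and serum ALT. If injury differs, switch to an insult that does not depend on pericentral bioactivation before interpreting the late scores as resolution.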